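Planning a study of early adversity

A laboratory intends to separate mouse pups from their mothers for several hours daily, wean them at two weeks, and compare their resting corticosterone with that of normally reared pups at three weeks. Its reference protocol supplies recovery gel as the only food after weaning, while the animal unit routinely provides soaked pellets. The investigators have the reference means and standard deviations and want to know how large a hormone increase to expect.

They should expect little or none on pellets. Moistened complete chow tends to keep weight and corticosterone near control values, whereas low-protein, vitamin-free gel alone lowers weight and raises the hormone, possibly through malnutrition. The reference effect therefore cannot be borrowed, even at a discount. Evidence is limited, so pilot several separated litters on each candidate diet against normally reared controls, and size the study from the matching result. If a rise is essential, match the gel regimen, set humane growth endpoints, and report combined separation and nutritional stress.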